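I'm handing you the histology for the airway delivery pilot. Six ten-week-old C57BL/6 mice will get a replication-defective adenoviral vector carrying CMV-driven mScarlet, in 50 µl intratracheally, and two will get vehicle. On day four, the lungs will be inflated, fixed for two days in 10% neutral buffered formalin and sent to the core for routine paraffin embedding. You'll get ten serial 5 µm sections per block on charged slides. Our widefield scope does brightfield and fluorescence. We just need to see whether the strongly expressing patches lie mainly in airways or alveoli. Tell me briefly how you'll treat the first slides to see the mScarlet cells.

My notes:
I need to choose between looking for mScarlet's own fluorescence and staining for the protein. Two days in formalin will cost some signal, and ethanol, xylene and hot wax will cost more. With a weak reporter, or a need to count every transduced cell, that would send me straight to an antibody. Here, though, a very bright protein is driven by CMV from an adenovirus near peak expression, and only the strongest patches matter. A small surviving fraction could be enough, particularly once the section is back in water, though results on fluorescence surviving paraffin processing differ between labs.

Background could spoil that. Fixed lung glows from elastin and red cells, and airway elastin could push me toward the wrong compartment. But fibres and erythrocytes look different from filled epithelial cells and tend to show in several channels. The two vehicle lungs will tell me what to disregard at the same exposure.

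Would I need markers to place the patches? I don't think so. In inflated lung at 5 µm, nuclei and tissue outlines readily separate a continuous airway lining from thin alveolar walls. Nobody is asking for cell types, and widefield is fine at this thickness.

What about doing antigen retrieval anyway? Heating could destroy whatever fluorescence remains and commit me to working up a stain I may not need. Looking first takes about an hour and uses one section in ten. The real risk is that processing has left too little signal, so a dark slide cannot be read as failed delivery.

I'll dewax one section per mouse, rehydrate to PBS, counterstain with DAPI and mount in aqueous medium, with no retrieval or antibody. Then I'll image the red channel with identical settings for vector and vehicle lungs. I'm only moderately confident that the patches will survive, but finding out is cheap. If they don't stand clearly above background, the adjacent sections get retrieval and an anti-RFP antibody that recognises mScarlet, developed with DAB, before I say anything about distribution.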